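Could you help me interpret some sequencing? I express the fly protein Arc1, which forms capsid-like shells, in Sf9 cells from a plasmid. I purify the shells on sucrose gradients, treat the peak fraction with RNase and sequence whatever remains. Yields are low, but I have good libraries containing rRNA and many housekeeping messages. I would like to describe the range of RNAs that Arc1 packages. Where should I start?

Start by finding out what that fraction contains without Arc1, since cellular complexes may sediment there and keep RNA safe from RNase. Purify equal numbers of empty-vector and Arc1 cells side by side, preferably three times. Take the identical gradient position from each, then digest and sequence them alike.

Divide each transcript's Arc1 counts per million by its control value. Shortlist well-covered transcripts enriched at least eightfold at adjusted p below 0.01, and verify them by RT-qPCR on equal volumes. Until then, your rRNA and housekeeping reads do not establish packaging.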